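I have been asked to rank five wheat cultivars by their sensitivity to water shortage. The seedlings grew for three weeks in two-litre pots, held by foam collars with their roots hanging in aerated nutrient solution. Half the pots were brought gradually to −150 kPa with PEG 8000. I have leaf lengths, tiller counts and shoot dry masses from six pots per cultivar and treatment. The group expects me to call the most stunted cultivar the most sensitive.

Soil gets stronger as it dries, so a drying treatment usually imposes two stresses together. Even loose loamy sand can reach about 1 MPa penetrometer resistance by −200 kPa, and less than that stunts well-watered wheat. With soil-grown plants, I would need to measure resistance and test impedance separately before blaming water.

These roots hang in liquid, however. Lowering its water potential gives them nothing solid to push through, so hardening cannot be behind the ranking. Penetrometer readings and loaded sand columns would add nothing, and I can do the usual analysis.

For each cultivar, I will divide mean stressed leaf length by its own control mean, and do the same for tillers and shoot mass. I will test the cultivar by treatment interaction on log length and log mass, with pots as replicates, and put confidence intervals on the ratios. The lowest ratio marks the cultivar most sensitive to this osmotically imposed water shortage, provided the difference exceeds the noise. The group's reading is sound.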